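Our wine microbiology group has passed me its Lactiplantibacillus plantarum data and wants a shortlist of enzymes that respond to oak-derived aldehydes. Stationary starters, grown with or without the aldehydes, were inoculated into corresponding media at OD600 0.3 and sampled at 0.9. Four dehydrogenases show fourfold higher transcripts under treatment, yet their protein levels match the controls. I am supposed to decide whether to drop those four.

I should keep all four and have their proteins measured in each starter separately. Dropping them assumes that equal protein means no response, but one third of this biomass came straight from the starters.

The untreated starter interests me most. Its own metabolites could have switched on these dehydrogenases in stationary phase, while the treated starter may have consumed the aldehydes and switched them off. The control would then begin with more enzyme. Using corresponding media does not protect us, and neither does finding no familiar starvation genes among the four.

For a stable protein, I expect a ratio of [fT + (1 − f)r]/[fC + (1 − f)]. My inherited fraction f is 1/3, and my mRNA ratio r is 4, assumed constant. T and C are the treated and control starter levels relative to steadily growing controls. If they were 1 and 7, I would get exactly 1.

That is only a hypothesis for this organism. I will request a repeat from starters kept exponential and see whether the protein ratios climb toward four.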